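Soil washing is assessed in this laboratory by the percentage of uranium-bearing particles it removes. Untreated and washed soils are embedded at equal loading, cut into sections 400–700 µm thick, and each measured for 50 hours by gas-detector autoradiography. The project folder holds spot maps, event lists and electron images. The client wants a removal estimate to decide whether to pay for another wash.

Establish which spots are radioactive before calculating removal. Above about 100 µm thickness, surface air pockets can add weak false spots. Extra spots in washed soil understate removal, while extra spots in untreated soil exaggerate it. Spectra and brightness thresholds cannot reliably exclude them, and repositioning fails because pockets stay with the section.

1. Extract the timestamps of every spot in both soils, since even bright spots may be false. Plot the fraction of its counts in each of 25 two-hour bins. Retain the opening hours, because that is when pockets reveal themselves.
2. Classify the curves, as this determines what enters the estimate. Uranium particles count at a constant rate. Pockets usually grow for about 4–10 hours and then stabilize. Dust and electronic artifacts usually die away. Either kind of artifact may fluctuate irregularly.
3. Calculate χ² = Σ(n − m)²/m from the raw bin counts n and their average m, so that noise is not mistaken for change. Combine bins until m is above five, and compare with a chi-square distribution whose degrees of freedom equal the number of bins minus one. Leave flat curves with few events unresolved.
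4. Superimpose the electron images, because a growing signal at a bubble or pit is strong evidence of an artifact. Map the composition of constant spots, remembering that mapping may miss real sources.
5. Calculate removal as 100 × (1 − W/U), where W and U are steady sources per unit area in washed and untreated soil. Include counting uncertainty, and recalculate with unresolved spots added to each soil in turn to see whether the decision changes.
6. If it does, polish below 100 µm, blow off dust and measure again. Make fresh counts, because polishing removes particles.
7. Give the client the thicknesses and separate totals for steady sources, probable artifacts and unresolved spots. Explain that uranium alphas sample only about the top 20 µm.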